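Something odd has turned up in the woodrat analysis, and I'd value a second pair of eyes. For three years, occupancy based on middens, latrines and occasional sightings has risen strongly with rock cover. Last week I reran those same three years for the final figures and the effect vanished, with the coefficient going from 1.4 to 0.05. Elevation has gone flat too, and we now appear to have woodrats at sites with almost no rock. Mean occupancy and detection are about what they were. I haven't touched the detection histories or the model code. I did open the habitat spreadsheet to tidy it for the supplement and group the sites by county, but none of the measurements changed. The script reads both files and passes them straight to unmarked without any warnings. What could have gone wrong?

Grouping the sites by county almost certainly changed the row order of the habitat file. unmarked pairs covariates with detection histories by position and does not match site IDs, so each site now gets another site's habitat, with no warning because the row counts still agree. That would flatten both effects and put woodrats on rockless sites, while leaving mean occupancy and detection much the same.

To confirm it, compare the ID columns with something like identical(det$site, hab$site), substituting your own names. You can also rerun with the spreadsheet as it was before tidying, from version history or a backup, which should bring back the 1.4.

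The lasting fix is to match by ID in the script. Use hab <- hab[match(det$site, hab$site), ] before building the unmarked frame, followed by stopifnot(identical(det$site, hab$site)), with IDs stored as text. Check for duplicate IDs in the habitat file, and match on both site and year if it has a row for each year. If the detection file has no IDs, recover the original order from the old spreadsheet or field sheets and add them now.

If the IDs agree but the effect is still missing, you may have sorted only some columns, separating measurements from their own IDs. Matching cannot repair that, so check five or six sites against the field sheets and restore the earlier version if they disagree. The supplement would need correcting too. If those sites are right, run str(hab) to check that tidying hasn't shifted columns or changed how they are read.

Once the coefficients return, regenerate everything from last week's run, and have the script export the county-sorted supplement as a separate file.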